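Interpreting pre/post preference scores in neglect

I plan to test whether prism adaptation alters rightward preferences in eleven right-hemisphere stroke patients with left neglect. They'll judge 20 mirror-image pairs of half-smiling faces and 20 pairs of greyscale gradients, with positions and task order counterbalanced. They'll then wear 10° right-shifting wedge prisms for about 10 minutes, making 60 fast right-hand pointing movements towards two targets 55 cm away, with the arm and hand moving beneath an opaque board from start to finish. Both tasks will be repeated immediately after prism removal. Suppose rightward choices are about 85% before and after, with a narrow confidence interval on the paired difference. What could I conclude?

I'll picture what a patient experiences during those ten minutes. The prisms go on, and the target appears about 10° to the right of its true position, roughly 10 cm at this distance. She points towards where she sees it and misses. But her hand stays under the board from start to finish, so she never sees the miss. Nothing described lets her feel the target or tells her where she landed. As far as her nervous system knows, the movement succeeded, and the same happens on all 60 trials.

Adaptation is driven by a discrepancy between where the hand is seen and where it is felt or predicted to be. The usual arrangement hides the early part of the reach but lets the fingertip emerge near the target. Here that signal has been removed. Incidental views of the room or body might produce slight recalibration, but I would not expect the substantial leftward aftereffect that the intervention relies on. She would most likely take the second test in essentially the same state as the first.

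Could the brief exposure or the stroke itself prevent adaptation? Those worry me much less. Sixty movements with 10° prisms are normally enough, and patients with neglect generally adapt well when they can see their errors. More hidden reaches would not help.

I could therefore conclude only that the rightward bias was stable across this procedure. The narrow interval would not show that it resists prism adaptation, because adaptation probably never occurred. I would shorten the board so that the last few centimetres of each reach are visible, and measure pointing without sight of the hand before exposure, immediately afterwards and again after the preference tasks. If patients showed a persisting leftward shift of several degrees while still choosing rightward about 85% of the time, I could conclude that adaptation leaves these preferences largely unchanged.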